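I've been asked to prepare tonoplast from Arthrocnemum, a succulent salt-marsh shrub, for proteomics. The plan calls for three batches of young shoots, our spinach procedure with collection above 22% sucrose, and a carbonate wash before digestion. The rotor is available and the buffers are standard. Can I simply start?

One number here was fitted to a different plant, and a criterion like that treats its source's makeup as universal. I remember that shell layering, used to recognise lobster carcasses, can misclassify fossil prawn moults, possibly because thin shells are resorbed less.

Spinach is my lobster. Shoot tonoplast of the related Salicornia bigelovii lies at an estimated 26–31% sucrose, so I suspect mine could sink too. I'd then be labelling a minor light fraction as the tonoplast proteome.

So I'm not ready, because the top band isn't necessarily where tonoplast collects. First I'll run a continuous 20–45% gradient, cold, for 14 hours at 100,000 × g. I'll check twelve fractions for density, V-ATPase and contaminant markers, then set my steps just either side of the tonoplast peak.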